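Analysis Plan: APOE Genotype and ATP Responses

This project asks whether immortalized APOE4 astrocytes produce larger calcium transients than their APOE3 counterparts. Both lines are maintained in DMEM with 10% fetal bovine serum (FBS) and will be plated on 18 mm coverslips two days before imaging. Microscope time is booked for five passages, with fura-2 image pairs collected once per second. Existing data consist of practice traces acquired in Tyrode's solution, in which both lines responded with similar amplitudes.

The primary comparison will be made in 10% FBS. Removing serum or its lipoproteins for only a few minutes can raise APOE3 peaks to APOE4 levels, concealing a gap of more than twofold. The practice traces therefore cannot establish equivalence and will be excluded.

Preparation. Recording medium will be phenol-red-free DMEM with HEPES, pH 7.4, and 10% FBS from a reserved lot. Loaded coverslips will receive three washes and 30 minutes of de-esterification in this medium.

Conditions. At each passage, coverslips of both genotypes will be assigned to four arms:

- Arm A remains in recording medium throughout.
- Arm B enters serum-free Tyrode's solution five minutes before stimulation.
- Arm C enters medium with lipoprotein-deficient serum five minutes before stimulation.
- Arm D spends five minutes in Tyrode's solution, then five in recording medium.

Acquisition. We will record a baseline at 37°C and apply 100 µM ATP dissolved in each arm's final bath.

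Outcomes. After background subtraction at each wavelength, R will be F340/F380. The primary outcome is ΔR = peak R − resting R. Secondary outcomes are resting R and persistence, defined as (R at 20 seconds after the peak − resting R)/ΔR. APOE4 cells may rest lower and decay more slowly even in saline.

Statistics. Coverslip means will be modeled with genotype, arm and their interaction, with passage as a block. We will report the Arm A genotype contrast and the interaction with confidence intervals. Arms will never be pooled.

Checks. We predict that APOE3 peaks will rise in B and C and recover in D, while APOE4 peaks stay stable. Equal peaks in A will prompt a review of bath composition and dye saturation before interpretation. We will repeat the comparison with a second serum lot.

Limits. Prior support is confined to one pair of lines, and the role of lipoproteins is inferred from depletion alone. Findings in serum will not be assumed to hold in brain.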